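A channel blocker's dose in recording saline is not a safe guide to its dose in culture. At 1 μM, WAY 123,398 blocks about 90% of hERG1 current in saline, but far less after just 15 minutes at 37°C in serum-free culture medium. At 40 μM, it still blocks strongly after 24 hours in medium with cells. Reusing the saline dose to test whether a current supports a slow process, such as secretion, therefore risks a false negative, even without serum.

The cause is unknown. Protein in the medium might bind the drug, but adsorption to the vessel or an effect of medium on the channel could also explain the loss.

This loss is known for one drug in Opti-MEM, tested on hERG1 in HEK cells. Whether it extends to other blockers, channels or media isn't established, so check your own combination before choosing doses.

1. Prepare your usual dose and a higher one in three ways: fresh in saline, in assay medium for 15 minutes at 37°C, and in medium kept with cells for the full assay duration.
2. Apply each to voltage-clamped cells expressing the channel. For hERG1, a workable protocol measures tail current at −120 mV after 10 seconds at 0 mV.
3. Compare percentage block across the preparations. Include drug-free medium as a baseline, so that you don't mistake the medium's effect on current for a change in block.

If the usual dose loses block, run the biological assay over a dose series reaching one that still blocks after incubation, and see whether the response follows block. This can reveal an effect that the saline dose misses. In hERG1-expressing U138 glioblastoma cells, expect 1 μM WAY to have no clear effect on VEGF secretion, 5 μM to lower it, and 40 μM to roughly halve it. The 40 μM dose works, but it is not a known minimum for strong block, and fortyfold is not a general correction.

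Higher doses can cost selectivity: at high concentrations, hERG blockers also inhibit related EAG channels. Test a line that lacks the target but expresses its relatives, including at your highest dose. Also try a second blocker, count cells, and measure another secreted product to detect general suppression.

If your usual dose keeps its block in incubated medium, keep it. If it doesn't, use one that does, with specificity controls. Report a null as inconclusive unless you have verified strong block under assay conditions.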